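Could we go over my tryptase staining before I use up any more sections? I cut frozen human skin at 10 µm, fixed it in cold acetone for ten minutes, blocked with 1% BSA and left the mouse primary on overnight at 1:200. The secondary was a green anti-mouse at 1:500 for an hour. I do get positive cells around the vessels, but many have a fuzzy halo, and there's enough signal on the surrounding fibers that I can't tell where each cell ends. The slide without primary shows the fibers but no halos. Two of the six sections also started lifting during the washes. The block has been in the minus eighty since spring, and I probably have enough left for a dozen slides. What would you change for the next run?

I'd switch to formaldehyde fixation and a far-red secondary. The halos are probably tryptase leaking from granules, which acetone preserves poorly, while the fibers are most likely autofluorescent elastin and collagen.

1. Collect sections on charged slides and air dry for 30 to 60 minutes. Wash gently in a jar to limit lifting.
2. Fix in 4% paraformaldehyde for 10 minutes at room temperature, with no buffer rinse beforehand, so the tryptase cannot wash out.
3. Wash, then block for an hour in 5% serum from the secondary's host with 0.1% Triton X-100.
4. Compare the primary at 1:200 and 1:1,000 overnight at 4 °C, since excess antibody exaggerates halos.
5. Use a cross-adsorbed Alexa Fluor 647 secondary at 1:500, adding DAPI to help separate neighboring cells.

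Spend just three slides on this, one per dilution and one without primary. View one in the green channel before staining, as fibers that already glow confirm autofluorescence.

If you can only image green, try Sudan Black B after staining, at 0.1% in 70% ethanol for 10 minutes. If halos persist beside otherwise crisp cells, some tryptase was probably released before freezing, so fix the next biopsy straight away. Storage at minus eighty since spring should be fine.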